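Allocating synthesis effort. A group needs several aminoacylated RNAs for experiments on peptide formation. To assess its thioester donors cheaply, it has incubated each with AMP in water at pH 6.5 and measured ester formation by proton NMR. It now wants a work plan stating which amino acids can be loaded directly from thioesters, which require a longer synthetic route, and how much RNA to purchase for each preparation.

Repeat the screen with unprotected adenosine before choosing routes or ordering RNA. Although AMP looks more like an RNA residue, its phosphate monoester greatly reduces reactivity, probably through a higher diol pKa. A plan based on it could abandon workable donors and overestimate the RNA required. Adenosine reacts much like RNA's terminal phosphodiester residue, and acylation of its primary alcohol is slight.

Mix 20 mM adenosine, or 2 mM if solubility requires, with 200 mM free-amine thioester in 0.5–1 M MES at pH 6.5. Follow the reaction at room temperature for a day or longer. From the H1′ integrals, calculate (2′-ester + 3′-ester + bis-ester)/(all nucleoside species).

The model's record across laboratories is mixed, and overhangs or folds alter yields. Check promising donors on a small amount of the intended RNA, labelled and paired with its complement, using cold denaturing gels near pH 5.

Reserve the longer route for donors that remain inadequate. For the others, divide the amount of charged RNA needed by the fraction charged in that pilot, then allow for purification losses.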